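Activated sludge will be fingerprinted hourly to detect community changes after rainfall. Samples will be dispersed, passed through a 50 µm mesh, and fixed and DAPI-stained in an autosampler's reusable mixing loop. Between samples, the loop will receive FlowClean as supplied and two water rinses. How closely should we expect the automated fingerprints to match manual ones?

Your loop is both the thing being scoured and the reaction vessel. In that arrangement, traces of a cleaner can keep working on the next specimen throughout its incubation.

Here, protease and detergent could alter some sludge bacteria more than others, creating apparent community differences. On the OC-300 sampler, neat and 10% FlowClean can distort fingerprints after two rinses, probably through residue, while neat cleaner offers little advantage over water in removing cells. I suspect a mismatch in your system too, though that needs testing.

Please start from 1% FlowClean in ultrapure water, retaining both rinses. Compare split, freshly drawn sludge under this wash, water alone and manual preparation, and run about ten sample and blank pairs. Cultures leave roughly 1–4% carryover, and sticky sludge may leave more. Adopt the weakest wash that brings carryover near its minimum while keeping fingerprints within replicate variation.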